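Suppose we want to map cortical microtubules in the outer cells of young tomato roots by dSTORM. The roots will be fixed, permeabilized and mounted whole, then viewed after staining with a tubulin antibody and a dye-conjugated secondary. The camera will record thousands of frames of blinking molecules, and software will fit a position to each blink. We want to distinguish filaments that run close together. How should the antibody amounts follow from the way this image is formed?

Take a blink of N photons, with spot standard deviation s, on pixels of width a that each collect B background photons. Its position variance is approximately

σ² = (s² + a²/12)/N + 8πs⁴B/(a²N²).

Adding secondary does not increase N, which belongs to a single dye. Excess secondary increases B, and therefore σ. Too little leaves the filament unsampled. The best concentration is thus near the lowest that still draws continuous lines.

In whole-mount Arabidopsis roots, excess secondary does raise background and worsen localization. Bench experience there, unsupported by a matched comparison, is that the animal-cell range of 1-10 µg/mL can yield no clear microtubules. Tomato lies outside that evidence, so assume the same direction and treat the Arabidopsis amounts as starting values.

Fix the primary at 1.0 µg/mL and begin the secondary near 0.04 µg/mL. Outcomes differ across labs, so image matched roots at 0.04 µg/mL, 0.1 µg/mL and your customary concentration. Expect B and σ to fall with dilution, and choose the condition with the smallest σ whose filaments remain continuous.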